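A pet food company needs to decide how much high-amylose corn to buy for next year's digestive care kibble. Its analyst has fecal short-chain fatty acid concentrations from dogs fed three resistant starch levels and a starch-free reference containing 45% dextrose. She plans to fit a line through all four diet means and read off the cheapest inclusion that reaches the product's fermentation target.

Write each mean as baseline + slope × resistant starch − diarrhea effect. That much dextrose can cause diarrhea, probably osmotic, which lowers fatty acids. The last term then pulls down only the zero point, steepening the fitted line even if the true slope is zero. The purchase would rest on a sick control.

Tolerance findings vary, so check stool scores first. If the reference caused diarrhea, refit using only tolerated diets; correcting for water is insufficient. If that slope is indistinguishable from zero, these data cannot set an inclusion rate.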